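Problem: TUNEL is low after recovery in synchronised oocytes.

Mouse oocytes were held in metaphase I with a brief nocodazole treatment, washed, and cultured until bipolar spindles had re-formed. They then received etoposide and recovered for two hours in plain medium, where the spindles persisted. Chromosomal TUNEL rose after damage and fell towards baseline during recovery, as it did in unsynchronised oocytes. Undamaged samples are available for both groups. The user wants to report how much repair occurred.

Read the decline as repair and quantify it in the normal way. A low signal is suspect when oocytes carry damage through recovery without microtubules. Under those conditions bivalents become disorganised and probably harder to label, so persistent breaks can go unseen. That change requires damage and spindle loss together. In this protocol the spindles were rebuilt before etoposide was added and stayed in place afterwards, and nocodazole alone leaves undamaged chromosomes structurally normal. The earlier synchronisation is therefore no reason to change assays.

Use the following procedure.

1. Apply the usual quality criteria to all slides, excluding overlapping spreads, debris and saturated images without knowing which group they belong to. Compare only samples stained and imaged under matching conditions.
2. Outline the chromosomes in the DNA channel, measure their mean TUNEL intensity, and subtract nearby background. Keep one value for each oocyte.
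3. Within each independent experiment, average the undamaged, freshly damaged and recovered values. Do this separately for synchronised and unsynchronised oocytes so that each has its own baseline.
4. Calculate the remaining fraction as (recovered − undamaged)/(freshly damaged − undamaged). Subtract it from one and multiply by 100 to obtain the percentage of induced signal cleared.
5. Plot the result of each experiment and give the mean with a confidence interval. To compare the two groups, pair the values obtained in the same experiment.

A remaining fraction near zero means that the signal has returned to baseline, while a fraction near one means little detectable repair. Slightly negative values can arise from sampling noise when recovery is almost complete, and should be kept in the average.

Describe the outcome as repair of TUNEL-detectable breaks over two hours. In the methods, give the order of nocodazole washout, spindle reassembly and etoposide treatment, so that readers can see that recovery took place with a spindle present.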